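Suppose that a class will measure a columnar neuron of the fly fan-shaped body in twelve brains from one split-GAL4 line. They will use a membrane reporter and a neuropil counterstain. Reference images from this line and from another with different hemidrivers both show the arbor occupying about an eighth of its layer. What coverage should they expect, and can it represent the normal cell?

A partial arbor, seen repeatedly through one genetic label, invites a question. A label present during life may alter its target in every specimen, so that consistency conceals the change. Indeed, a split-GAL4 line can apparently truncate the neurons it marks, possibly through toxicity, making a broad arbor seem narrow.

For that to explain a shape, however, the shortening must belong to the line, and an independent driver should show a larger arbor. Here an unrelated line gives the same width. Shapes confirmed across drivers need no correction, and columnar neurons normally occupy only part of a layer.

The class should expect about an eighth. They should locate the edges against the counterstain, divide arbor width by layer width, and report the mean and spread as normal coverage.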